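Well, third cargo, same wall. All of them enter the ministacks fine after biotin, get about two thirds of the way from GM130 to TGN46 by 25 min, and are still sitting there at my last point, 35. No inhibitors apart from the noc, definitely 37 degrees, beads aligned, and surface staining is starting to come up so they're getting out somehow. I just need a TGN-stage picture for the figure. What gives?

You're probably stopping too early. Cargo keeps arriving from the ER after biotin, so cis and TGN pools can blur into one intermediate spot, even while surface signal rises.

- Add 45 and 60 minutes with cycloheximide, or longer if the ER hasn't emptied. Take your picture and line profile while Golgi signal remains.
- TGN passage is debated and may not hold for every cargo, so check that yours moves past a trans-Golgi marker such as GalT. If it stays put, use immuno-EM before concluding that it skips the TGN.
- If any reporter will do, use a TGN-targeted one such as furin, with a longer chase.

Meanwhile, label your current images "cis-to-trans progression". A 20°C block for an hour or two should give brighter Golgi signal, but may not move it any further along.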